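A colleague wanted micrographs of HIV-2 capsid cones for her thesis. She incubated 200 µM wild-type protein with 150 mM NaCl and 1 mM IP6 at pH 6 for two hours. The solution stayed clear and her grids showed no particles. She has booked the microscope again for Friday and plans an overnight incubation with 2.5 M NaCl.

She should change the anion. HIV-2 capsid protein can remain soluble even in 3 M NaCl with IP6, whereas glutamate starts assembly within minutes. Keeping her protein and IP6 concentrations, she should use 1 M potassium glutamate with 50 mM HEPES at pH 7.0, add protein last, and incubate for an hour at 37 °C. That pH gives cones and tubes, while pH 6, which suits HIV-1 cones, would give mostly spheres. Not every laboratory sees this pattern, so Friday's grids should include both salts at pH 7.0.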